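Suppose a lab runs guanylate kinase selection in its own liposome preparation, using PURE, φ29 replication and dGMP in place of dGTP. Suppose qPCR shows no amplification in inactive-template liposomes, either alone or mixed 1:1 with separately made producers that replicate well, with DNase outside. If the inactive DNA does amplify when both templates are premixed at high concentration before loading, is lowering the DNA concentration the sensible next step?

A template without the kinase can be copied only if another template's enzyme provides for it. That enzyme may be in the same liposome or in a different one.

Support from different liposomes is substantial in freeze-thawed DOPC/DOPE/DOPG/cardiolipin preparations. Dilution cannot remove it, and fresh membranes with 30 mol% cholesterol are the partial remedy there. Its signature is that inactive fold amplification, meaning final copies divided by initial copies, is greater beside separately prepared producers than alone.

Here both values are about one, although the producers are replicating. This preparation therefore shows no such support. The benefit appears only when the templates are loaded together, which points to co-encapsulation.

Under random loading, let λ be the mean number of active templates per liposome. The chance that an inactive template shares its compartment with at least one is 1 − exp(−λ). Since λ scales with DNA concentration, dilution reduces that chance, almost proportionally once λ is small. The lab should keep its membrane, lower the DNA concentration and repeat the premixed selection.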